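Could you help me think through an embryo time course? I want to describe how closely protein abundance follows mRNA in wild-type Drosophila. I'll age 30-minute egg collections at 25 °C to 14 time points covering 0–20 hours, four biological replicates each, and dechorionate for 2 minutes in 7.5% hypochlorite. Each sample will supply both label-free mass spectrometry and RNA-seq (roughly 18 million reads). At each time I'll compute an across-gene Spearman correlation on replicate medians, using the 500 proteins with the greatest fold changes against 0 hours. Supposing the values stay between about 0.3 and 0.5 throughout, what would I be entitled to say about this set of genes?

My first worry is that sampling and measurement noise could scramble the ranks and hide a tight relationship. Roughly, pulling a true correlation of 0.8 down to 0.4 would require noise to make up half the across-gene variance in both assays. That seems unlikely with pooled embryos, four replicates, 18 million reads and abundances spanning orders of magnitude. Even at 80% reliability in each assay, an observed 0.4 would correct only to about 0.5.

I also wonder whether selecting large fold changes favours proteins near the detection limit. These would have to fill much of the list to dominate every time point, so I'd check that the result holds without imputed values. I'd use length-normalised measures such as iBAQ and TPM, accepting that differences in peptide response will still lower the correlation somewhat.

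I think you could say that, among these 500 strongly changing proteins, measured mRNA and protein abundances are positively but only moderately correlated throughout 0–20 hours. Transcript rank is therefore a limited guide to protein rank at the same moment. I'd keep the claim to that set and that comparison, since it doesn't establish how each protein tracks its own transcript over time, or how much of the mismatch reflects delay, maternal deposition, translation or turnover.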